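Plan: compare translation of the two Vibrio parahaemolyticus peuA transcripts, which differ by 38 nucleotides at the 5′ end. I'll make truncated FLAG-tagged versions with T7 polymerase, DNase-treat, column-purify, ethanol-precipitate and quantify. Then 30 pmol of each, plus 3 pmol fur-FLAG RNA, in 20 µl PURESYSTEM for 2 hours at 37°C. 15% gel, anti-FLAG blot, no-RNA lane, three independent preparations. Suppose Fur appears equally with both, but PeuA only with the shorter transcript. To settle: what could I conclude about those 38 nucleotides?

The fur-FLAG RNA shares each tube with the test transcript. A blank PeuA lane could otherwise mean inhibitor carryover or a failed reaction, but either would also reduce Fur. Equal Fur across three preparations excludes these. Equal molar RNA input removes transcription as an explanation, and the purified system has little nuclease activity, making selective decay unlikely.

I could conclude that the extra 38 nucleotides strongly inhibit peuA translation in cis in this system, without needing any Vibrio protein or small RNA. The likeliest mechanism is folding that masks the ribosome-binding site or start codon. Mutations that disrupt and then restore the predicted pairing would test that mechanism.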